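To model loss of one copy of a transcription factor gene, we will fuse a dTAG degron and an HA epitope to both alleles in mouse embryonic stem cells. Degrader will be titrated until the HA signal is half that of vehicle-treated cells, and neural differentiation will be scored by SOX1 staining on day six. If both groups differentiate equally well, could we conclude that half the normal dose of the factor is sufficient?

Review: This inference assumes that fitting the gene with a handle leaves its dosage untouched. Any alteration shared by test and control drops out of their comparison, however much it has changed them both. The ratio can then be accurate while the amounts are far from those intended.

Both groups here carry the fusion. Were it to double the factor's abundance, the supposed half dose would be a full one, and real dosage sensitivity could be dismissed. Were it to lower abundance sharply, both groups might be equally impaired.

I raise this as a possibility only. In Plasmodium, HA-glmS tagging can itself elevate expression, so that knockdown mostly removes the excess, but the mechanism is unknown and may have no counterpart here.

As written, the experiment would show only that halving the fusion protein makes no detectable difference within this line. Please add the unedited parental cells, with vehicle and with degrader, and score differentiation in all four groups, using independent clones and at least three biological replicates. Measure the factor at matched stages with an antibody whose native epitope the fusion preserves. Then choose the degrader concentration that leaves half of the untreated parent's level, and judge differentiation against that parent.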